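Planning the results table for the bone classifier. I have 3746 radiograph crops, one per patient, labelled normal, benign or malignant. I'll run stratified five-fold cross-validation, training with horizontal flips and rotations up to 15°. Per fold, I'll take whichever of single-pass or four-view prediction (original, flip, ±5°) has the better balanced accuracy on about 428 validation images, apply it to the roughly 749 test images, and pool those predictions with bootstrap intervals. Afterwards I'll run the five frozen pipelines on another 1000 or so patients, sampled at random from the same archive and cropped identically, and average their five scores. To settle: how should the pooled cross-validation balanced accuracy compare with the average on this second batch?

The choice between single-pass and four-view prediction is a selection step, and picking the better of two scores flatters the winner. However, that optimism stays in the scores from the 428 validation images. The 749 test images play no part in the choice, and with one crop per patient, nobody appears on both sides. A noisy validation set may sometimes pick the slightly worse option, but that choice is frozen and applies equally to the test fold and the new batch.

The two estimates also measure the same thing. Pooled cross-validation reflects the average performance of these five pipelines on unseen patients, and so does the mean of their five scores on another random sample from the archive. There is no retraining on more data, and averaging scores gives none of the gain that combining predictions into an ensemble might.

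The balanced accuracies should therefore agree within sampling error, with neither expected to be systematically higher. The rarest class will drive most of the noise. If it makes up about a tenth of the archive, the new batch will hold only about 100 such cases, and a gap of up to roughly three or four percentage points either way would be unremarkable.

The table will show both estimates with per-class recalls and bootstrap intervals. For the second batch, I'll resample patients and recompute the five-pipeline mean each time, since all five share those patients.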